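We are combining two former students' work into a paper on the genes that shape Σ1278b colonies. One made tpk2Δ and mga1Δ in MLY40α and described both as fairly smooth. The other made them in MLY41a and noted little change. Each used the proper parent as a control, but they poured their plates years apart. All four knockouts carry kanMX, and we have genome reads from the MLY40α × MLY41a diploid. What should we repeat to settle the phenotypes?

Fresh plates alone are unlikely to settle this. MLY40α carries RIM15 1216G>T, which ends a 1,770-residue protein at codon 406, before its kinase domain. MLY41a is intact. The allele scarcely changes the parent's appearance but strongly enhances both deletions, so a properly matched control still misleads. The first two steps matter most.

1. Sequence RIM15 in both parents and all four knockouts. Your diploid reads should be heterozygous at this position. Check them for other stops and frameshifts too, since heterozygous sites reveal differences between the parents.
2. Base single-gene claims on knockouts with verified intact RIM15, and treat the MLY40α derivatives as double mutants. To obtain MATα singles, repair the allele or cross it out, then confirm by sequencing.
3. Cross each MLY41a knockout to a MATα rim15Δ strain marked with natMX. Dissect tetrads, and determine markers and mating type. Keep several segregants each of wild type, both singles and the double, in both mating types.
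4. Grow all genotypes together on yeast extract and peptone agar with 0.5% glucose. Score coded colonies on day six.
5. Compare haploids of the same lineage and mating type. MATα colonies are somewhat less complex whatever their RIM15 allele, and the diploids are largely smooth.
6. Calculate each mutant's loss of complexity relative to its matched wild type. Synergy is indicated when loss(double) exceeds loss(rim15Δ) plus loss(knockout). The evidence for this interaction is qualitative and the scores are ordinal, so treat the sum as approximate and show photographs.
7. Restore RIM15 in the double mutants. They should return to the mild single-deletion phenotype.

Expect the doubles to retain some structure, and the stop allele to be generally milder than rim15Δ. Do not extend this explanation to every MATα stock or every discrepancy. For example, ste7Δ and ste11Δ abolish structure in MATa yet leave a little in MATα. Any claims about other developmental traits need their own tests.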